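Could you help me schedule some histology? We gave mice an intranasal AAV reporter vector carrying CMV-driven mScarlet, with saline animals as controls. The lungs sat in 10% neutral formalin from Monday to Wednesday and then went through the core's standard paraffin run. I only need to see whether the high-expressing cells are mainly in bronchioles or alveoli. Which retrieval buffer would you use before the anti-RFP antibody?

Hold off on retrieval, because the heat may destroy fluorescence you could use. Highly expressed mScarlet can remain visible after that processing, and finding out takes about an hour, against two days for staining.

Ask for 5 μm serial sections from both groups. Melt the wax briefly at about 60°C, then give the slides 3 minutes each in xylene, fresh xylene, 95% ethanol, 75% ethanol and distilled water. Mount straight into Vectashield with DAPI.

Orient yourself by the nuclei on a widefield microscope, then capture red promptly, just under saturation. Reuse those settings for the saline lungs. Trust cell-shaped signal well above the corresponding control structures, and be wary of anything that also glows green.

Use your antibody on the next section if the result is weak, blank or unclear, since darkness does not exclude expression. Outcomes vary between labs, reporters and tissues, even with strong promoters, so also stain a section adjoining one from a known positive lung. If many more cells appear, the direct view is missing some.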